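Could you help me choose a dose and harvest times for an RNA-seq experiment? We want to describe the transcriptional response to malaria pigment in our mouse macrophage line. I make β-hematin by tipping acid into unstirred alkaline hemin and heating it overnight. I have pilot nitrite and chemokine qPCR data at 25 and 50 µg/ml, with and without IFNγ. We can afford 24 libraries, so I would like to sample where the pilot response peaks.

Hold the libraries, because your pilot may reflect the synthesis. Tipping in acid favors nanocrystal aggregates. Per microgram, these induce more chemokine mRNA and an earlier, stronger, shorter NF-κB response than parasite-sized crystals. At your top dose, they boost IFNγ-induced nitric oxide roughly threefold instead of twofold, though cell lines may differ.

1. Prepare a new batch, stirring during dissolution and throughout a 20-minute dropwise addition of propionic acid to about pH 4. Anneal unstirred for 18 hours at 70°C, then wash and dry.
2. Confirm narrow diffraction peaks and, by scanning electron microscopy, evenly sized crystals of 0.8–1.0 µm. Infrared will not reveal size.
3. Repeat the pilot as a time course, including your current powder to see how far it shifts the response.
4. Include natural pigment at matching heme doses. It can stimulate more than acid-precipitated hemozoin, so your pilot is not necessarily too high. Support for this is slim and lacks size measurements, which makes your own comparison essential.

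Choose doses and times from the validated batch, and reserve libraries for natural pigment if the two diverge.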